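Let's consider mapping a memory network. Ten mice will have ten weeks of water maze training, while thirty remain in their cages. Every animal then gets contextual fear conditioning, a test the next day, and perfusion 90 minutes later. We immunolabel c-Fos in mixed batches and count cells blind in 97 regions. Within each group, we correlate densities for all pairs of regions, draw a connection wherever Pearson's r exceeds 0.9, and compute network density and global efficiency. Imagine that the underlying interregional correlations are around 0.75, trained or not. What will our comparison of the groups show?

Each correlation is estimated across animals, so its precision depends on group size. Because our threshold of 0.9 lies above the true value of 0.75, we draw a connection only when sampling error pushes an estimate upward, and that happens much more often in a small group. On Fisher's z scale, the gap is about 0.50, while the standard error is 0.38 with ten mice and 0.19 with thirty. We therefore expect roughly 10% of pairs to pass in trained mice and roughly 0.5% in controls. Among 4,656 pairs, that is about 500 connections against a few dozen, although the totals will vary widely because all pairs share the same animals.

Our trained network will most likely look much denser and more globally efficient, even though training has changed nothing. To compare fairly, we should repeatedly subsample ten controls, and test the difference by shuffling group labels while keeping the sizes at ten and thirty. We would then expect the apparent training effect to disappear.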